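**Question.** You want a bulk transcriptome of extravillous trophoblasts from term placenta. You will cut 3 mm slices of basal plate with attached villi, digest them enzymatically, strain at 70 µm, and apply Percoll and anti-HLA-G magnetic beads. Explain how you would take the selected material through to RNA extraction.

**Model answer.** A single selector is being trusted in a mixed tissue, where it may retain more than its intended target. Specificity depends on the setting: the dye QUMA-1 reports folded RNA in human cells, but also lights up DNA in malaria parasites. Here the attached villi supply syncytiotrophoblast, whose hormone transcripts could be wrongly assigned to extravillous cells.

In first-trimester digests, weakly HLA-G-positive syncytial fragments persist through straining, Percoll and selection, probably by bead binding, although trapping is possible. At term this is a suspicion, which microscopy should settle. I would examine several hundred Hoechst-stained objects for large bodies with several nuclei in one cytoplasm. If any were present, I would measure both populations, separate out the smaller mononucleated cells by micropipette, and recount before lysis.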